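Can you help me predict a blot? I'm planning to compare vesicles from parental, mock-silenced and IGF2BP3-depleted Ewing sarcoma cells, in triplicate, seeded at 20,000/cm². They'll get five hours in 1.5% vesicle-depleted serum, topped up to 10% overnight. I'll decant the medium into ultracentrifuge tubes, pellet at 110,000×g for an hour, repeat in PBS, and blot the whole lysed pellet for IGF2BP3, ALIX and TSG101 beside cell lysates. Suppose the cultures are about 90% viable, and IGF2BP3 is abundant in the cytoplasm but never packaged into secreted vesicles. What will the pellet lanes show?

If IGF2BP3 is never packaged, it starts out inside cells, so the question is whether cellular material can reach your tube. At 90% viability it can, because the overnight medium will contain detached cells, apoptotic bodies and fragments. Decanting leaves the attached monolayer behind but carries these along. You describe no low-speed spin, intermediate spin or filtration, so they will all pellet with the vesicles at 110,000×g. The PBS wash removes soluble protein, but the debris pellets again, and lysing the whole pellet puts its IGF2BP3 on the gel.

The amount is unlikely to be trivial. A 150 cm² flask starts with three million cells, so even 1% ending up in the medium contributes 30,000 cells, or roughly several micrograms of protein. That can rival the true vesicle yield and is enough to detect an abundant protein. Dead cells will leak some IGF2BP3, but it associates with large RNA-protein complexes and polysomes, so part of the leaked pool can sediment too.

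I would therefore expect an IGF2BP3 band in the parental and mock-silenced pellets, and a weak or absent band in the depleted pellets, mirroring the lysates. ALIX and TSG101 should appear in all three, from both real vesicles and debris. The blot would look just like vesicular packaging even though none occurs, and the knockdown would only confirm the band's identity.

Before ultracentrifuging, clear the medium at about 300×g, 2,000×g and 10,000×g, transferring the supernatant each time, and add calnexin or GM130 to the blot to reveal cellular contamination. Most of the band should disappear. Test any remainder by density flotation and protease treatment with and without detergent. Under your assumption, it should separate from the vesicle markers or be digested without detergent.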